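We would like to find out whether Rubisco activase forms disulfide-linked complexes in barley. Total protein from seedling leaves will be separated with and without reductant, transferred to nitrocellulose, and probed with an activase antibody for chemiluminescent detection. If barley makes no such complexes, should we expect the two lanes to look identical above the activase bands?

Predicting identical lanes would wrongly assume that only activase can contribute reductant-sensitive signal. In Arabidopsis, on gelatin-blocked PVDF with fluorescent detection, omitting reductant strengthens signal near 50 kDa, probably through nonspecific binding to the Rubisco large subunit (RbcL). Barley leaves are also rich in RbcL, so your lanes might differ without any complex.

Check by overlaying paired lanes from one extract on a total-protein stain. Provisionally assign signal on RbcL to background. Accept a complex there only when an unreduced knockout with equal RbcL lacks the band and activase is independently identified in it.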